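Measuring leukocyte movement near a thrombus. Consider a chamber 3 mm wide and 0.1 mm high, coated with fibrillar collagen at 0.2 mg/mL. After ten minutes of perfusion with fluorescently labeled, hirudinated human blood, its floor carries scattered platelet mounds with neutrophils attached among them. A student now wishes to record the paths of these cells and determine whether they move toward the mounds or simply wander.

The recording must be made while whole blood continues to flow. Neutrophils crawl upstream around growing thrombi, probably following attractants carried downstream. Flushing the chamber or halting the pump gives a tidier picture, but slows the cells and erases their directional preference even though the mounds remain.

Maintain a wall shear rate γ of 100 s⁻¹ throughout. For width w and height h, Q = γwh²/6 gives 30 µL/min here. Ten minutes of growth and twenty of imaging thus require 0.9 mL plus dead volume. Accommodate growth by outlining the thrombi at successive times.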